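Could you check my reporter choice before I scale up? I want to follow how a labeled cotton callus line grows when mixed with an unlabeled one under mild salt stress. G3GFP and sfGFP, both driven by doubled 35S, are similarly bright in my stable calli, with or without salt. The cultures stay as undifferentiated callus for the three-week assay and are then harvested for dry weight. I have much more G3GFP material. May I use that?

Yes, go ahead with G3GFP. The choice between these variants matters when cotton forms somatic embryos, where G3GFP becomes pale and sfGFP stays bright under the same promoter. A regeneration project would therefore need its reporter validated after differentiation. Your experiment begins and ends in callus, and you have already seen good signal there under both treatments. Keep the exposure fixed, subtract the background from unlabeled callus and follow the fluorescent area in replicate cultures as planned. You have no reason to remake the lines.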